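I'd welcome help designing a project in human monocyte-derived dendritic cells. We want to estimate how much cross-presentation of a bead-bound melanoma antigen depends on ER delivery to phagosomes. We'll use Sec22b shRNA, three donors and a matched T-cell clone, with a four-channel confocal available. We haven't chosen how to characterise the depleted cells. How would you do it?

Start from the fact that you're removing a piece of trafficking machinery to measure a single route. Whatever else relies on that piece may fail too, and its effect will be added to your estimate. People studying ATG2A meet this when mutants meant to stop lipid transfer between membranes also weaken the tethering of those membranes. For you, a second trafficking defect would make ER delivery look more necessary than it is.

In mouse marrow-derived cells, Sec22b shRNA can all but eliminate storage endosomes marked by IRAP and syntaxin 6, although ER and lysosome markers appear normal. IRAP deficiency alone accelerates phagosome maturation and impairs cross-presentation. The endosome evidence comes from one hairpin without rescue, so in human cells treat it as a suspicion.

To settle it, use your four channels for Sec22b, IRAP, syntaxin 6 and LAMP1. Take unsaturated stacks of ten or more planes, keeping settings identical for non-targeting cells. For each donor, plot both storage markers against the Sec22b remaining in each cell. If they stay normal, this confounder is unlikely. If they fall, measure phagosome maturation and phagosomal calnexin separately before assigning any fraction to ER delivery.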